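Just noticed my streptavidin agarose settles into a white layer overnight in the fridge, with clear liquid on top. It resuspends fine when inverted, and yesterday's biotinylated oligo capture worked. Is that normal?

Yes, that's completely normal. Agarose beads are denser than their storage buffer, so they settle into a white layer with clear liquid above. Easy resuspension and a successful capture yesterday tell you the resin is fine.

Just invert it until the slurry is even before each use, and remix every few tubes, since it settles quickly enough to give you unequal bead volumes. A wide-bore or cut tip helps too. Keep it upright at 4 °C with the beads covered in liquid, and don't freeze it.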